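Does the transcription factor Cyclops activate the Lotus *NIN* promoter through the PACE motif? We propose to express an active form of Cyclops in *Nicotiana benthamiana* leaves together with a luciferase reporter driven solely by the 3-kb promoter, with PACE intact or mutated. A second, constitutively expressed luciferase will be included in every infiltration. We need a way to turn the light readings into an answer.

The reporter carries only the 3-kb promoter, and its output is light from a leaf. That detail decides how much design is needed. When a cloned distant enhancer is used to rescue a mutant, trimming its flanks can make a promoter motif look essential for a process that a longer fragment supports without it. Short and long fragments should then be compared. Here there is no enhancer fragment and no rescue, so the ordinary reporter comparison follows from how the signal is made.

The reading from a leaf patch is approximately promoter activity multiplied by a delivery factor, which reflects how much tissue took up and expressed the DNA. The constitutive luciferase shares approximately the same factor. Subtract background from both readings and divide, giving R = reporter signal / constitutive signal. Delivery largely cancels.

R still includes activity that the promoter has without Cyclops, and the mutation could alter that baseline. Each promoter therefore needs its own control. Infiltrate four combinations: intact promoter with Cyclops, intact promoter with empty effector vector, mutated promoter with Cyclops, and mutated promoter with empty effector vector. Put all four on each leaf, rotate their positions, repeat on several plants, and harvest them together.

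For each promoter on each leaf, calculate the fold activation, F = R with Cyclops / R with empty vector. This accounts for the baseline. Then calculate Q = F for the mutated promoter / F for the intact promoter. Average log Q across independent plants and find its confidence interval. If the mutation makes no difference to activation, Q should be near one and log Q near zero.

Check first that the intact promoter has F clearly above one. If it does, and Q is clearly below one, conclude that PACE mediates activation of this promoter by Cyclops in leaves, wholly if the mutated promoter no longer responds and partly if some response remains.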